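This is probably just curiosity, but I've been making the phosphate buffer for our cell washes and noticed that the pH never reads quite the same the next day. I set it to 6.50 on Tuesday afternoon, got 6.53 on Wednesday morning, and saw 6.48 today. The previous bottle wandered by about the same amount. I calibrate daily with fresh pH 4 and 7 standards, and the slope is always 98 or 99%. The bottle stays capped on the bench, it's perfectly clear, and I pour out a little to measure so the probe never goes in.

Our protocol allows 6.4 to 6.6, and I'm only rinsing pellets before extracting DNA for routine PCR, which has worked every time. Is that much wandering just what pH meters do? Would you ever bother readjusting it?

Yes, that's just what pH meters do, and I wouldn't readjust it. Your readings are all within 0.03 of where you set the buffer, which is good agreement for a bench meter on different days. The display shows hundredths, but the standards themselves are typically only specified to 0.01 or 0.02, and each calibration lands slightly differently. Small changes in temperature, the electrode junction and how long you let the reading settle easily account for the rest.

The pattern is reassuring too. The readings fall on both sides of 6.50, the previous bottle did the same, and a slope of 98 or 99% says the electrode is responding well. The buffer itself is probably steadier than your measurements of it, so adding acid or base would only mean chasing noise and adding a little salt each time. Rinsing pellets before a DNA extraction is also a forgiving job, and a few hundredths of a unit won't matter to the cells or the PCR.

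I'd only take notice if it read outside your 6.4 to 6.6 range or kept moving in one direction over several days. Even then, I'd first read the pH 7 standard as a sample and measure a fresh portion of buffer at the same temperature. If the buffer really had shifted, or had turned cloudy, I'd make a new bottle instead of adjusting the old one.

Pouring out a little to measure is a good habit, so keep that. Unless your protocol requires daily checks, you can simply set the pH at room temperature when you make the buffer, write the value and date on the bottle, and carry on using it.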